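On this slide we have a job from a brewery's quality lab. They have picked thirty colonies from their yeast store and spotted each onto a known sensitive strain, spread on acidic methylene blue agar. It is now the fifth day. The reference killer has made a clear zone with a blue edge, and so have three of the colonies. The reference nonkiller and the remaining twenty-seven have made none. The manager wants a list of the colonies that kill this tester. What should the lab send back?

Send the list of three, and mark the others "no killing detected; morphology not assessed". You would hold off if someone asked whether the lawn reacts in any way, because a yeast can stay alive and unstained yet slowly build a white ring of elongated cells. Then you would want older plates, a microscope and a cured producer for comparison. But listen to the request: which colonies kill this tester? A ring of healthy cells would add nobody to that list. Both controls behaved, so the ordinary reading settles it.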